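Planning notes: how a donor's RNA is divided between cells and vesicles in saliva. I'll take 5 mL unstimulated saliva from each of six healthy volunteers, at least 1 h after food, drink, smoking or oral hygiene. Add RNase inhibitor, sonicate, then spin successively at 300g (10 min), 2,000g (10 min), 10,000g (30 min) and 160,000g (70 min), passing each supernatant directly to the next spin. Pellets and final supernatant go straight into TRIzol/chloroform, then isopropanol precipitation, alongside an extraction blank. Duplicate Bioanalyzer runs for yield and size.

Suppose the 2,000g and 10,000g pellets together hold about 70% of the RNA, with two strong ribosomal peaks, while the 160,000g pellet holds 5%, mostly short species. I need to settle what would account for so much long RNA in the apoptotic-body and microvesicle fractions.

Oral bacteria are the likeliest source, with some contribution from broken host cells. I can't assign this RNA to apoptotic bodies or microvesicles.

Saliva carries roughly 10⁸ bacteria per mL. Most free bacteria stay suspended at 300g and pellet at 2,000–10,000g, and nothing in my protocol removes them first. At a rough 10 fg of RNA each, 5 mL holds about 5 µg, mostly ribosomal. Even incomplete lysis in TRIzol could swamp the nanogram amounts expected from vesicles. Intact bacteria also shield their rRNA from salivary RNases, which fits the strong peaks. Sonicating before clearing could add fragments of epithelial cells and leukocytes to the same pellets.

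I'll check peak sizes against bacterial and human reference RNA: 16S and 23S are about 1.5 and 2.9 kb, while 18S and 28S are about 1.9 and 5 kb. I'll confirm with 16S and human 18S RT-qPCR and Gram-stain the pellets. For the donor's own RNA distribution, I'll drop the sonication and measure human-specific transcripts in each fraction instead of total yield.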